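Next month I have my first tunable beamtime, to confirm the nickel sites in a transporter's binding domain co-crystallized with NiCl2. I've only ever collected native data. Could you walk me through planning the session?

Plan to collect just above and below the Ni K edge (8,333 eV, 1.488 Å) from the same crystal. An anomalous peak that largely disappears below the edge shows nickel is present, though stray zinc from reagents or the protein can share the site.

1. Ask your local contact to confirm the energy range and fluorescence detector availability.

2. Bring about ten crystals and your refined model. Back-soak half for 10 to 30 seconds in nickel-free cryoprotectant to reduce loosely bound metal.

3. Take an emission spectrum at about 12 keV to see which metals are present. Then run an attenuated fluorescence scan across the Ni edge to find the peak, usually around 8,345 to 8,350 eV. If the scan fails, use 8,400 eV.

4. Collect 360 degrees there in 0.1 to 0.2 degree images. Ask staff for help keeping each dataset to 1 or 2 MGy, since accuracy matters more than resolution.

5. Repeat at about 8,280 eV with matching settings. Add 9,600 and 9,700 eV for zinc, and a pair for any other transition metal in the spectrum, then repeat on a second crystal.

6. Process with Friedel pairs separate and calculate model-phased anomalous difference maps in ANODE or Phenix. Look for peaks above about 5σ, and compare datasets relative to their sulfur peaks. Any that persist equally below the Ni edge belong to something else, such as sulfur, chloride or iron. Nickel still scatters at both zinc energies, so only a jump between them indicates zinc. Jumps at both edges mean a mixed site.

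Make the maps before your shift ends, so you can add sweeps if the signal is weak. Rehearsing on your native data beforehand makes that much quicker.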